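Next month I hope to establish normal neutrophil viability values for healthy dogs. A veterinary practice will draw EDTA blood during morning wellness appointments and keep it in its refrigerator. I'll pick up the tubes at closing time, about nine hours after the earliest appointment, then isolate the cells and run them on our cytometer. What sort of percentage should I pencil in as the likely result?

I can't name a percentage yet, and nine hours of storage could pull it down. Chilled heifer blood yields about 90% viable neutrophils through three hours but about 80% at six. Dogs may differ, so I need my own check.

I'll take paired tubes from a few dogs, isolating one immediately and one after the full 4°C hold and drive, then count neutrophils negative for both annexin V and propidium iodide. If viability shifts meaningfully, I'll first try an earlier pickup. Until a delay passes, my normal values will come from immediately processed blood.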